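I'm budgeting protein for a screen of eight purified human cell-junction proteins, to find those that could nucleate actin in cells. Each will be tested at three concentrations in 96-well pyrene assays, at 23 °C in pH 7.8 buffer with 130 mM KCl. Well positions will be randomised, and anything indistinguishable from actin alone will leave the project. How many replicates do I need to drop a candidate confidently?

The number depends on what a negative means, and yours would come from an assay that is physiological in one respect only. If the factor you have matched hinders a process and those you haven't would help it, every replicate is biased downward alike. Repetition then makes the wrong answer more precise.

In your wells, KCl will screen electrostatic binding without the push toward assembly that actin gets from body temperature and lower pH. A candidate that depends on charged contacts could be discarded despite being able to work in cells.

Activated talin-vinculin would probably fail your screen. Its nucleation is lost by 75 mM KCl at 20 °C and pH 7.8, but is vigorous in 100 mM at 37 °C and pH 7.0, plausibly because there are more nuclei to stabilise. That is only one pair, so your candidates need checking directly.

Spend the protein on two conditions before spending it on many repeats. Make the main screen 100 mM KCl, 37 °C and pH 7.0, with the pH set warm and the temperature checked in a well. Run a second plate at 25 mM KCl, pH 7.8 and 20 °C to look for activity at low salt. Pilot the warm assay with 1.5 to 2.5 µM actin, and calculate replicates from the scatter in those slopes. For candidates negative on both plates, check preparation and autoinhibition before dropping them.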